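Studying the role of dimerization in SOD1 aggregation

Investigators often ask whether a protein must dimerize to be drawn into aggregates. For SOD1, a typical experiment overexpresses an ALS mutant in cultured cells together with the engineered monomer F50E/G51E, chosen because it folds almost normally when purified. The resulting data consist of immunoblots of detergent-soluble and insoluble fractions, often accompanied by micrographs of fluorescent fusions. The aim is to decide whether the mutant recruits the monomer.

Begin by fractionating cells that express the partner alone, using exactly the intended tag, cell line, expression level, harvest time and detergent. Divide pellet signal by supernatant signal, and compare this index with those of wild type and A4V. Appearance in the pellet is a usable readout only when the baseline lies near wild type.

Untagged F50E/G51E can be expected to fail this test after 48 hours of overexpression in HEK293FT cells, where its insolubility resembles that of A4V. Scoring its pellet band therefore exaggerates recruitment. Microscopy is no substitute for the control, because fusions of the same human monomer look diffuse and wash out with saponin.

When the baseline is high, compare indices with and without mutant at 24 and 48 hours. Subtracting a constant is unsafe because co-expression can alter both proteins' solubility. Seek association separately, through retention in inclusions after 0.1% saponin for 30 minutes before fixation, with swapped tags and single-fusion controls. Whether other monomers or physiological expression levels behave similarly is unestablished, so measure a baseline for each.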